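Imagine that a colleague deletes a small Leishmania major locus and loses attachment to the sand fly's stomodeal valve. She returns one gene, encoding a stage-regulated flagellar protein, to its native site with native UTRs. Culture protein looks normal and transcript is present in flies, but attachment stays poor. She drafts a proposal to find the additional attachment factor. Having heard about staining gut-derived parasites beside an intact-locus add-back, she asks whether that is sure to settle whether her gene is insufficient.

No, it is not sure to settle that. It can support her conclusion, but a blank result may leave the question open. She should do it anyway, because her proposal assumes that the flagellar protein was present when attachment failed.

Her existing checks do not establish this. Native-locus add-backs of HASPB and SHERP in the Friedlin V1 strain can show normal culture regulation and fly transcript with no detectable protein in day 12 gut parasites. It is not known whether other loci behave this way, so she needs to look at her own.

The work should go as follows.

1. Restore the intact locus as the rescue control. A version rebuilt from separate constructs can fail to rescue.
2. Infect flies in parallel with that line, wild type, the deletion and the single-gene line. Use 10^6 early log-phase promastigotes per ml of heat-inactivated rabbit blood, and maintain the flies at 26°C.
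3. Prepare gut smears, including the valve region, on the day attachment is scored. Cultured cells are no substitute.
4. Fix with 100% methanol, permeabilize in PBS containing 0.2% Triton X-100, block, and incubate with primary and then fluorescent secondary antibody, handling all slides together.
5. Record stage and signal for each cell, using wild type to identify the stages that normally carry the protein.

If the controls misbehave, she should sort out the assay before reading anything else. If the expressing stage is abundant in her line but dark, her first move should be another construct. If that stage is scarce and no protein is visible, the absence might have caused a developmental block or merely followed from one, and the proposal should describe sufficiency as unresolved.

If the protein looks normal and attachment returns only with the intact locus, she should call the gene insufficient alone and go ahead with the search for what else the locus supplies.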